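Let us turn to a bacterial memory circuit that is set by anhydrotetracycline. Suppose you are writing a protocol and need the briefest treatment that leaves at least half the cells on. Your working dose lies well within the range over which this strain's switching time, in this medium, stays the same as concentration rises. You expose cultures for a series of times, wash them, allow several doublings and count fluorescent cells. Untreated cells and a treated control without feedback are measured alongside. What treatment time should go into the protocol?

Counts like these arise because the inducer disables one repressor long enough for the opposing one to take over. Cells that pass that tipping point stay on after washing, and the others fall back. If the dose disables the repressor only slowly or partly, a time course can make the circuit look far more sluggish than it is. That is a real risk when a concentration has simply been borrowed from continuous induction, and you would then vary dose and time together.

But remember where our working dose sits. Switching time has already levelled off with concentration, in this very strain and medium. This is information about speed, which a plateau in overnight brightness would not have given us. More inducer will save no time here.

So we analyse the series in the ordinary way. Draw the gate using untreated cells, make sure the control without feedback has gone dark, and choose the first exposure that leaves at least half the population on. Write that time into the protocol, along with the dose, the fraction on and the interval since washing.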